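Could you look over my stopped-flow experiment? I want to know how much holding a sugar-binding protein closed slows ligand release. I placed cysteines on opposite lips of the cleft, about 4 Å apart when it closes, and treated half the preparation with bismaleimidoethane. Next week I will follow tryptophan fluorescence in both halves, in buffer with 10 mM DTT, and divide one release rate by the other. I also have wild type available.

Expect your untreated half to behave as though clamped. Such close cysteines can spontaneously form a disulfide that may persist in 10 mM DTT, hiding the slowdown.

Measure release from both halves and wild type across 0–150 mM fresh DTT. Your linker resists reduction, so acceleration unique to the untreated half signals unlocking. Use the lowest concentration where its rate relative to the crosslinked half plateaus, and put that concentration in both syringes to prevent reoxidation. You may need over 50 mM, but that estimate comes from a single helicase, so let your titration decide.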